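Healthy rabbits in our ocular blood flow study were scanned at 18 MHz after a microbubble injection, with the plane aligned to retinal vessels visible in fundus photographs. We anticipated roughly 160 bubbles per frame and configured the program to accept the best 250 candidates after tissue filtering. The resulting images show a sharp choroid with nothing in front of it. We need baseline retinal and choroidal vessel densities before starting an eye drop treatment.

Reprocess the existing scans without the 250-candidate ceiling, altering nothing else, before questioning alignment or retinal flow. Bright noise and clutter probably compete for those slots, so a ceiling above 160 can still wipe out the retina. Look for continuous retinal vessels that stand clear of the vitreous background, but take no densities from this image, which admits false detections. For baselines, register the frames, remove tissue by singular value decomposition, subtract the standard deviation of vitreous intensity and separate flow directions. Then localize uncapped, keeping tracks of at least 10 consecutive frames.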